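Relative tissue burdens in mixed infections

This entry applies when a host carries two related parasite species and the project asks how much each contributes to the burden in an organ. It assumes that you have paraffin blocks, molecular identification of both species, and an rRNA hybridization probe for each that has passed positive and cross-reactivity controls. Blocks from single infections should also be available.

1. For every specimen, stain consecutive sections with the first species probe, a genus probe, the second species probe, and haematoxylin and eosin. This is the essential step, because approved species probes may still miss parasites sporadically, and their sum cannot reveal it.

2. Include several single infections per species, because their species-to-genus ratios estimate relative sensitivity.

3. Measure tissue-stage densities in matched regions, since parasites are unevenly distributed. Designate the species A and B and the genus G.

4. Report A/G, B/G and the unassigned remainder, 1 − (A + B)/G, so that losses stay visible. Proportional redistribution would restore the bias.

5. Repeat some genus sections to establish sampling variation, especially as this scheme lacks formal validation.

6. Accept A/(A + B) only when the totals agree. Investigate an excess for cross-hybridization or weak genus signal. For a deficit, quote A/G to 1 − B/G, since unlabelled parasites could belong to either species. Predominance requires a lower limit clearly above half.

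7. State that these limits assume only two species, detected equally by the genus probe, because they fail otherwise.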